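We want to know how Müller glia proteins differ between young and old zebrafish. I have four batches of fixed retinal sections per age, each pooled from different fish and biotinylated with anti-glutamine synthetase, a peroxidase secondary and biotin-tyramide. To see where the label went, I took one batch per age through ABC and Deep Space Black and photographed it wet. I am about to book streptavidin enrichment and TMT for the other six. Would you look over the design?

Put the two photographed batches back in, each with its own channel. Leaving them out sacrifices a quarter of your replication, although this stain need not prevent capture after harsh lysis. Give all eight sonication and an hour at 99 °C in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then halve the SDS concentration for enrichment.

Fish retina and small inputs are untested, so verify the match. Stained batches should resemble their age group in raw total signal and on a principal component plot. Adjust for staining, or drop them, only if they consistently fall outside ordinary replicate variation.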